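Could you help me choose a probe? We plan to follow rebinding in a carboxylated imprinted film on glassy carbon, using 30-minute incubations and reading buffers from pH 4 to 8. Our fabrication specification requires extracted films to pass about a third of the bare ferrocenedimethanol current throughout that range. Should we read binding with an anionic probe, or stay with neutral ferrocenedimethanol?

Reading partial blockage with a fast probe raises the question of whether its signal is already at the maximum, where lost access hardly shows. That happens with some very thin imprinted films: once extracted, they barely impede ferrocenedimethanol, and rebinding goes unseen.

For that to happen, though, the emptied film must let the probe react almost as freely as bare carbon does. Yours will hold it to a third of the bare current. The film is therefore limiting the reaction, and further obstruction has room to register.

An anionic probe would also bring a complication, since its repulsion will change as the film's acid groups ionise across your pH range. Stay with ferrocenedimethanol, and calculate the fractional drop in each buffer as usual.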